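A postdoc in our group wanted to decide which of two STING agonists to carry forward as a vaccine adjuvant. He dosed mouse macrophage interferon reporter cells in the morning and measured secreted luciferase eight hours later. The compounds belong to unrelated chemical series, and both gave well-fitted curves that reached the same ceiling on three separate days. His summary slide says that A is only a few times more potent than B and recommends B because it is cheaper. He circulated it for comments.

The slide supports a claim about eight hours only. Early readings of an accumulating reporter favor the faster agonist. If A is slower, its modest lead could grow tenfold or more overnight, and nothing in these fits would hint at it. Too few compounds have been characterized to predict this from chemical series.

The decision should wait for parallel 8-hour and 24-hour titrations, diluted far enough to capture a 100-fold shift, with both plateaus visible early. He should work out EC50_B / EC50_A at each time and divide each compound's early EC50 by its late one to obtain S. The gap changes by S_A / S_B. If that factor differs from one, tested on a log scale across days, further time points will show whether it stabilizes.

He should also track STING phosphorylation against a loading control for several hours, using each agonist's 8-hour EC80. Any lag would leave its mechanism open.

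The revised slide can carry one ratio for the window if the shifts match. If they diverge, it should show each ratio beside its time, with equal standing.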